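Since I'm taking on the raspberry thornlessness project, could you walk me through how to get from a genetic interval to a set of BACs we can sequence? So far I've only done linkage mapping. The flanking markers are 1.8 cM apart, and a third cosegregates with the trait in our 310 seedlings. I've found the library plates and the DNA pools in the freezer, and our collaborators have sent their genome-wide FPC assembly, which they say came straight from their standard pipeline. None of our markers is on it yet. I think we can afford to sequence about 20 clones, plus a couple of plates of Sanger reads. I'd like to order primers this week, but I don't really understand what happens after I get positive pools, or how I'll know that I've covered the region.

You'll turn positive pools into individual clones, find those clones in the FPC map, and choose an overlapping set running from one flanking marker to the other. Order primers for all three markers now, aiming for unique products of 150 to 400 bp, and test them on genomic DNA. Also check the library's source, since a thorny donor may lack the allele you want.

Positive plate, row and column pools, or their equivalents in your pooling key, intersect at candidate wells. Streak those clones and confirm each by colony PCR, because multiple positives create false addresses. Expect roughly as many clones per marker as the library's fold coverage.

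Next, look up their names in FPC. Ideally, all three markers land on one contig. Automated builds contain false joins that can survive reassembly at a stricter cutoff. Ask your collaborators whether the contig has roughly 20% or more questionable (Q) clones, a warning sign, though not in every map. Either way, check thin spots by PCR and confirm that BAC ends from along it align to one region of a raspberry genome. If the markers land on separate contigs, end-sequence the outermost clones, design nonrepetitive primers and rescreen the pools to walk across. One marker hitting two contigs may mean separate haplotypes or paralogs, so sequence the amplicons.

You have covered the region when an unbroken chain of confirmed overlaps includes a marker on each side that recombines with the trait. The cosegregating marker alone can't establish that. Your 1.8 cM implies only about five or six recombinant seedlings, so recheck their phenotypes and genotype them with new BAC end markers to orient the walk and narrow the interval.

Then choose clones overlapping by about 20 to 30 kb. With 120 kb inserts, 20 clones cover nearly 2 Mb, probably ample unless recombination is suppressed. Use spare capacity for the second haplotype if the donor is heterozygous for the trait.

Before ordering, align your markers to a published raspberry genome. That gives you an approximate interval size and primers every 50 to 100 kb, which can save most of the walking.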